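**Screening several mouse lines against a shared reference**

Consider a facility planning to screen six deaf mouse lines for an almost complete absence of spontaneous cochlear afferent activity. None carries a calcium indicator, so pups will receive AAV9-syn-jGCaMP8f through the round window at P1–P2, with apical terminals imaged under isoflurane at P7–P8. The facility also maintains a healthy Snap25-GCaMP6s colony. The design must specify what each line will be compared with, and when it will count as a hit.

Most people would make the healthy colony the common control and save themselves some injections. Under that design, even an unaffected line could appear badly impaired. Viral labelling yields in the region of 90% fewer detected transients than transgenic GCaMP6, although this is a coarse estimate across different lines. Small events may be lost in noise because expression is weak, an explanation that is favoured but unverified.

The virus nevertheless suits the screen, because it resolves losses as severe as that in otoferlin knockouts when both groups are injected alike. Give mutants and unaffected littermates the same volume, 1–2 μl, of the highest-titre stock available. Record for no less than five minutes, and calculate the fraction of inner hair cells with an active terminal. Controls should approach one half before mutant silence is interpreted. Milder defects may or may not be detectable.

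Reserve the transgenic colony for baseline rates. Call a line a hit when very few of its hair cells have active terminals and its injected littermates pass the control check.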